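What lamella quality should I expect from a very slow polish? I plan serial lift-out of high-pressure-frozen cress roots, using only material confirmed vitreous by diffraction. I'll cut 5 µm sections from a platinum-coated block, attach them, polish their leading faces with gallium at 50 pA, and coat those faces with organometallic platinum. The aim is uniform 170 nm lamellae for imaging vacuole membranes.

Poor freezing would be the first suspect with plant tissue, but your diffraction screen covers that.

What limits your expectations is that the finishing cut starts in an exposed surface. Bumps where a beam enters probably make it cut unevenly all the way down, and material deposited afterwards follows the resulting furrows. Here the exposed surface is each section's top, newly opened by slicing, whatever was on the block.

So you may well see gaps in the front platinum, with thick and thin streaks running back across your membranes. In practice, a low current doesn't reliably prevent this. Nobody can give you a percentage, because the evidence is qualitative and laboratories disagree.

For a better chance of smooth lamellae, cover the tops before you polish. Give them about 20 seconds of organometallic platinum with the grid square to the injector, polish the faces through that layer at 1 nA, and coat the faces for about 60 seconds at a 10° milling angle. Check an early lamella by cryo-TEM, looking for a platinum band without voids and few streaks behind it.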